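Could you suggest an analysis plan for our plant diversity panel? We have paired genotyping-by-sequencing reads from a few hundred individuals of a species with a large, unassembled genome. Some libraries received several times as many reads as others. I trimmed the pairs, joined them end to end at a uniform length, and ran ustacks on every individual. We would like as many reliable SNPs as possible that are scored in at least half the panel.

Use ustacks again for the merge across individuals. The customary cstacks step can discard most shared tags while appearing to finish normally, and deeper libraries can fare worse. Accumulated errors may make deep loci look repetitive, although that explanation is unproven. Steps 2 and 4 matter most.

1. Collect every individual's consensus sequences in one FASTQ file. Give each a unique name containing its sample identifier, and assign the same high quality to all bases.
2. Cluster this file using `ustacks -m 1`, because each entry represents a complete locus. Start at `-M 1` for a low-diversity inbreeder, or `-M 2 -N 4` for more variable plants.
3. Count distinct individuals per cluster, and retain tags reaching 50% presence.
4. Search those tags against each other with blastn, keeping one from every group that is at least 98% identical. Otherwise, reads from two alleles can settle on separate references, potentially costing you half your SNPs.
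5. Align each individual's trimmed reads with Bowtie 2 and call variants with GATK. Require around eight reads per genotype to recognise heterozygotes.
6. Remove SNPs flanking the junction between joined reads, where indels produce artifacts.

The approach has been examined in only a few plants, using older software, so run your installed cstacks alongside it at comparable settings. Nearly all its shared tags should appear in your reference. Expect little improvement if it is already working well.

Also subsample your reads and check that shared tags rise to a plateau with depth. If loosening the presence threshold reduces the SNP count, look for remaining allelic duplicates. Try nearby mismatch and identity values, tightening them if excess heterozygosity or conflicting genotypes within a tag point to merged paralogs or homoeologs. Finally, screen for repeats unless your enzymes were methylation-sensitive.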